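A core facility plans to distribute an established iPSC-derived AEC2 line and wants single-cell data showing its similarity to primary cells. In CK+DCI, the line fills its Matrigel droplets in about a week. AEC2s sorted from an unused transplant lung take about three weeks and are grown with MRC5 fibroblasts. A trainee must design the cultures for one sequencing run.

**Should both populations receive MRC5?**

No. Keep the line feeder-free. These fibroblasts support primary cells, but within a week they reduce iAEC2 SFTPC and turn a subset into KRT17-positive transitional cells, lowering the apparent similarity.

**When should each culture begin?**

Start primary organoids about 21 days before capture and iAEC2s about seven days before, so that they are similarly confluent when harvested together.

**Does every remaining difference reflect cell origin?**

No. Medium, confluence and capture day match, but feeders and time in culture do not, and the facility should say so.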